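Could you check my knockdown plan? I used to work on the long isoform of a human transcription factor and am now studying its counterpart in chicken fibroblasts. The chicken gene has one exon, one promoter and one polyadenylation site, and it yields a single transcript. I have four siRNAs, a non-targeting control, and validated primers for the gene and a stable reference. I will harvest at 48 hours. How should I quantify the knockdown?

Your existing primers are enough. When cells express several isoforms, an siRNA against one can push the others up or down, so each needs its own assay. Your chicken gene makes a single transcript, which leaves no sibling to shift and no ratio to calculate.

Transfect the four siRNAs separately alongside the non-targeting control, in three independent experiments. Subtract the reference Ct from the target Ct, then subtract the control's ΔCt. The fraction remaining is 2^(−ΔΔCt). Carry forward the siRNAs that consistently give strong depletion.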